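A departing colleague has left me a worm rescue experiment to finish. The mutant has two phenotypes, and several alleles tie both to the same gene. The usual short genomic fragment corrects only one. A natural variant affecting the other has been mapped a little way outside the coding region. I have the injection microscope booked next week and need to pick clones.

Simply adding the mapped region may not be enough. It tells me where strains differ, while the gene could also need distant sequences they share. I will start with overlapping fosmids reaching 25–40 kb both upstream and downstream, at about 10 ng/µL each, so they can recombine in the array. Single clones, the short fragment and marker alone will be my controls, with both phenotypes scored in at least three lines each. That range rests on one locus, so I will trim after success and widen after failure.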